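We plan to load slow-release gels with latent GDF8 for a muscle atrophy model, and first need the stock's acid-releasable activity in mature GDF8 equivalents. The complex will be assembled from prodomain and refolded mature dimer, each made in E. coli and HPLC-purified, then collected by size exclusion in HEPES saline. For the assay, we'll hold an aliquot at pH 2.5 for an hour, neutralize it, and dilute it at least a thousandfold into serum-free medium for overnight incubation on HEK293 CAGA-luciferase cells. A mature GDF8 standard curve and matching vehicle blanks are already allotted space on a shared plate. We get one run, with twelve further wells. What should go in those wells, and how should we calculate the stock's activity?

Because your complex is assembled from separate parts, some activity may be present before acid treatment. Size exclusion should remove most free dimer, but dilution can loosen the complex, and cellular proteases may activate some overnight. The acid-releasable amount therefore needs an unacidified comparison, which vehicle blanks cannot supply.

Bacterial production may bring endotoxin, but HEK293 cells respond poorly to it. HPLC solvents should leave during size exclusion, and a thousandfold dilution makes HEPES and neutralization salt negligible. The disulfide-linked mature dimer should tolerate an hour of acid. None of these deserves wells.

Acid does not remove the prodomain, however, and neutralization restores conditions in which it could bind again. Prompt dilution should limit this, without guaranteeing that it stays inactive overnight. Reversible inhibition would tend to make the calculated stock activity rise with dilution, so a series helps expose it while also finding the readable range. Serum-free medium avoids serum inhibitors, but also leaves little protein to keep sticky GDF8 off plastic.

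I would use eight wells for acid-treated stock at four fourfold dilutions in duplicate, centred on the standard curve's expected midpoint assuming full release, with none below a thousandfold. Give the other four to mock-treated stock, receiving premixed acid and base, at the two strongest dilutions in duplicate. Convert each blank-corrected signal to concentration using a four-parameter standard curve, then multiply by its total dilution, including acid and base volumes. Average the in-range values for each treatment and subtract mock from acid, never subtracting their raw luminescence. If the mock is unquantifiable, use zero and its quantification limit to bound the difference. As precautions, use the same 0.1% BSA in sample, standard and blank diluents, and check that the corrected acid values agree across dilutions, reporting a lower bound from the most dilute readable pair if they climb. I am reasonably confident this will give an estimate good enough for loading gels, though one run cannot establish its reproducibility.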